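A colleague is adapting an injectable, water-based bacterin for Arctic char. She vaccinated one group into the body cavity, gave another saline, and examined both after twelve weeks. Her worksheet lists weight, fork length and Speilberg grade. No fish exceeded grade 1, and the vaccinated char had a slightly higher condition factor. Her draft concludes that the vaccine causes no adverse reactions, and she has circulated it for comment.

Relying on the Speilberg grade is customary, but it assumes that other reactions accompany adhesions. Pigment appears on that scale only at 5 and 6, and rainbow trout can develop it on its own after plain bacterin. The trout evidence is limited and char may differ, so she needs to look directly.

For now, the draft should say that adhesions were minimal at twelve weeks and that pigment, fluid and histology were not separately evaluated. The condition factor offers little reassurance, since retained fluid raises it too.

In a repeat, she should above all give pigmentation and adhesions a column each, using 0–3 for none, single, moderate and extensive, and examine the fat underlying the puncture. She should add uninjected char and a sampling near week three. Swollen bellies should be noted before dissection, and fluid distinguished from vaccine residue. Sections of injection site, anterior kidney, spleen, liver and heart need martius scarlet blue staining for fibrin, even from apparently healthy fish, with matched controls establishing the background.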